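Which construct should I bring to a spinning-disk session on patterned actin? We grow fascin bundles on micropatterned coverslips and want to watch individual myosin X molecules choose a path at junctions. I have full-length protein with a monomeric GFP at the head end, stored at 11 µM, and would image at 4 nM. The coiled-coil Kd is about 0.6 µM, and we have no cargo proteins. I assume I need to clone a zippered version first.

Bring the protein you have. Keep it at 11 µM until the patterned chamber is ready, then dilute and load at once, making a new dilution for every chamber. Equilibrium predicts about 1% of chains paired at 4 nM, but your stock is about 85% paired, and those dimers take time to separate. The Kd cannot tell you how long. Autoinhibition is no reason to clone either, because an active minority supplies enough runs without cargo. Slow dissociation is the likely but unproven explanation, so count runs against time since dilution to find your window.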